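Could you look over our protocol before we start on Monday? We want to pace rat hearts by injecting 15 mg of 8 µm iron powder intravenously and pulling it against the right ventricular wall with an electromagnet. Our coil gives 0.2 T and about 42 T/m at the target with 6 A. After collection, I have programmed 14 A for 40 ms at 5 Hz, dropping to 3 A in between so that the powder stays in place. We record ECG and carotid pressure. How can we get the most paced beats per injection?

The 3 A between pulses is the setting I would change. It will keep your powder in the ventricle, but it is likely to cost you nearly all capture. The stimulus seems to be the impact of particles that have come loose and then accelerated into the wall. Powder that stays pinned only presses harder, so a taller peak is no assurance of success.

Run a steady 6 A during injection and for 30–60 seconds afterward. Then change to square pulses of 12 A for 40 ms, with 0 A for the remaining 160 ms. Resist shortening that gap, since doing so also suppresses pacing. Confirm with a current probe that the coil really reaches zero, and use a low-coercivity core so that the field goes with it.

Score synchronized beats from carotid pressure, as the coil will distort your ECG. Plan for runs lasting from a few seconds to about twenty, and accept some washout as their price.

These timings are not a proven optimum, and very small holding currents remain an open question. Establish capture at zero before exploring them.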